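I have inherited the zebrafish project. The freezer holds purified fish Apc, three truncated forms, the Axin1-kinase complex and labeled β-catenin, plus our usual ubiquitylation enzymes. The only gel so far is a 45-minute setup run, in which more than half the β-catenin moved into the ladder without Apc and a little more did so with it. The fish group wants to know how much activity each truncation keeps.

Most people would repeat that run with the truncations added. But Axin1 and its kinases already consume so much substrate that Apc cannot even double the signal. I could easily call a half-active protein dead.

I need slower phosphorylation. CHIR-99021 sounds like a negative control, but it competes with ATP, so at 5 mM ATP a few micromolar only partly inhibits GSK3. That should hurt the reaction lacking Apc most.

I'll titrate 0 to 20 µM with and without wild type, matching DMSO and sampling at 15, 30 and 60 minutes. Calling the poly-ubiquitylated share of β-catenin f, I want the largest f(wild type)/f(no Apc) that leaves a measurable baseline and spare substrate. My first guess is 5 µM for 30 minutes, though I can't assume that transfers to fish proteins.

Then every comparison tube gets the chosen dose, on three separate days. I'll subtract the no-Apc f and express each gain relative to wild type's. For a true negative, I'll omit the Axin1-kinase complex.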